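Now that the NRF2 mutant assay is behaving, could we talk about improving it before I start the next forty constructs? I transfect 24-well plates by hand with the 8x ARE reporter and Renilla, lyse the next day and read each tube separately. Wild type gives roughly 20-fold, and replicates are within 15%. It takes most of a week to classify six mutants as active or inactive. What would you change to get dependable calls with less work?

Move to 96-well plates and read them on a plate luminometer, borrowing one if necessary. Your 20-fold window and 15% scatter are ample, so the handling is the main thing to change.

Reverse-transfect with a multichannel, using a reporter and Renilla master mix and about a fifth of your current amounts. Use white plates and an add-and-read reagent such as Dual-Glo. Forty mutants in triplicate fit on two plates, each with wild type, empty vector and a known inactive mutant.

Rerun six classified mutants first, then screen everything on two separate days. Fix cutoffs beforehand, say active above 50% of wild type and inactive below 20%, and retest anything between. Blot the inactives to catch poor expression. Isolated sites can understate an activation domain mutant's activity, though that's not established for NRF2, so try any such inactives on a native NQO1 promoter reporter before calling them dead.

If you're stuck with tubes, use duplicates and bigger batches, freezing lysates to read together.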